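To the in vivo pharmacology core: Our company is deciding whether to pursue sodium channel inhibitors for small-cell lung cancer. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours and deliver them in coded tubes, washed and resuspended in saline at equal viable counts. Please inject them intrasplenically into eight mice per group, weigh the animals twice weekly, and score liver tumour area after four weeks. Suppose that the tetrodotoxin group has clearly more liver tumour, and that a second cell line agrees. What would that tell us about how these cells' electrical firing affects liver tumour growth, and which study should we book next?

Our cells spend 24 hours in tetrodotoxin, which at 1 µM should block their toxin-sensitive sodium channels. Then we wash them, and the drug leaves with the supernatant. Binding reverses within minutes, so the channels are probably available again before the tubes reach the animal room. Any trace carried over is diluted in the mouse, which also makes an effect on the host implausible.

What we inject, then, is an unblocked cell with a history of blockade. It might fire normally, remain subdued, or fire more because it compensated during the silent day. We therefore can't even assign a direction to any difference in firing in the liver. Equal viable counts take care of unequal dosing, but the cells must still leave the spleen, survive the portal circulation and lodge in the sinusoids. Most will die uncounted, and a brief change in adhesion or stress tolerance could considerably alter the fraction that survives.

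Those survivors grow for four weeks without drug. Our final area measurement merges how many colonies started with how fast each expanded, and body weights won't separate the two. Coded tubes limit scoring bias, and a clear difference repeated in a second line makes chance or a clonal quirk unlikely. Both lines undergo the same washout, however. To learn about growth, we need to suppress firing after seeding and keep it suppressed, in the tumour cells alone.

We could be fairly confident that pretreatment increases liver tumour burden, possibly through better seeding, but it wouldn't tell us whether firing restrains or drives growth. Let's book an intrasplenic study with doxycycline-inducible Kir2.1 silencing, started after imaging confirms liver tumours, and follow growth against a nonconducting-channel control also given doxycycline. We should confirm in tumour slices that firing is actually suppressed.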